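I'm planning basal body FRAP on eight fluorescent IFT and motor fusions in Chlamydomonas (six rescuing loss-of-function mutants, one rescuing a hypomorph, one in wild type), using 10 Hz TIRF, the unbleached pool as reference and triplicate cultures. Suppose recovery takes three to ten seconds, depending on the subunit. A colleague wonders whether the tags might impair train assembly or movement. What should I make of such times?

A fluorescent tag could hinder incorporation into trains or slow a motor, and either could alter residence at the base. However, six fusions replace missing proteins, and building full-length flagella requires sustained IFT. Good rescue therefore argues against a severalfold defect, although a modest slowing could go unnoticed. A change of, say, 20% would neither alter the timescale nor erase a threefold spread between subunits.

The fusions in the hypomorph and wild type are less secure, because untagged protein could do the work. Simple competition would mainly reduce brightness, which normalisation removes. A fusion that docked but failed to board trains could give misleading kinetics, but it would also be scarce in moving trains. The same movies can show whether each fusion leaves at roughly one train per second and travels at roughly 2 µm/s.

The rates also fit together. At that departure frequency, three to ten seconds corresponds to roughly three to ten trains, a plausible amount for a pool containing several at different stages of assembly. Imaging at 10 Hz supplies 30 to 100 frames per recovery, while free diffusion across a micrometre should take roughly a second or less. Fluorescent replacement protein is unlikely to run out after one local bleach, since the cell body reserve is much larger than the basal pool. The unbleached pool should thus remain a reasonable reference for imaging losses.

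The times are best read as real, subunit-dependent turnover of the basal body pool, with tag impairment an unlikely explanation. They are consistent with slower-recovering subunits joining trains earlier and faster ones loading shortly before departure, although recovery alone does not prove that order. Reporting flagellar length, train speed and frequency for each strain, especially the two retaining endogenous protein, should answer the colleague.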